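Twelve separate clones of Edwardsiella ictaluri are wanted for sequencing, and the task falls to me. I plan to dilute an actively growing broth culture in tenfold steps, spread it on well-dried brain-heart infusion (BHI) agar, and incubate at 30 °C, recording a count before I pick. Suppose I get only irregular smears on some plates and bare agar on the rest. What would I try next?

The first thought would be colonies running together on a wet surface, but my plates will be dry.

Cloning deliberately deprives each cell of its neighbours. If those neighbours help dispose of something poisonous in the medium, then only groups will grow, and the very cells I want will be lost. Here the poison would probably be peroxide in the autoclaved agar, with the smears marking where enough cells landed together. Diluting further would just give me more empty plates. My count would be low, and a pick from a smear could be a mixture that I mistook for a clone.

So I'd change the agar. E. ictaluri is known to be capable of patchy growth on ordinary BHI, and in at least one strain, 100 U/mL bovine liver catalase restores single colonies. I'd add fresh, filter-sterilized enzyme at 45–50 °C, pour at once, and replate the series alongside plain controls. If distinct colonies appear, I'll use that agar for all picking and counting, and as the yardstick for any selective version.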